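In the olfactory epithelium of four-week-old mice, the CAG-CAT-EGFP reporter, read by native fluorescence, shows no labelled receptor neurons with P0-Cre or Wnt1-Cre, although it labels neighbouring cell types. Yet P0-Cre with ROSA26-lacZ, read by amplified antibody staining, labels some of these neurons. Relying on one reporter and readout can therefore drop a whole cell type from your fate map, even when two drivers agree.

The CAG promoter may be silenced in these neurons, or native GFP may be too faint after fixation and decalcification. Neither explanation is established.

To score these neurons, cross your driver to ROSA26-lacZ as well. At four weeks, immunostain for β-galactosidase with tyramide amplification, alongside the neuronal marker OMP. This reveals missed neurons with P0-Cre, though not necessarily all. As precautions, set thresholds against identically processed Cre-negative tissue and survey many labelled patches, since labelled neurons may be sparse. Labelling records Cre activity and does not alone prove neural crest ancestry.

The discrepancy isn't established for other drivers, ages or tissues. Results also differ between labs, so check your own material, especially before skipping the extra cross.

On adjacent sections from several mice, compare native GFP with tyramide-amplified anti-GFP, including Cre-negative controls. Count labelled OMP-positive cell bodies, or your own target cells. If both methods reveal them in similar numbers, amplification is unnecessary. If amplification reveals clearly more, use it. Both results leave partial silencing possible. If neither method reveals any, the check cannot distinguish silencing, failed recombination and true absence, so add a ROSA26-targeted reporter with matched detection.

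Before trusting a negative, a sensible precaution is to use germline or early ubiquitous Cre to confirm that the reporter labels nearly all your target cells at the age you score. This does not show that it can recombine later. In mouse blood, the Z/AP and Z/EG reporters usually label nearly all cells with early Cre, but label fewer granulocytes than ROSA26-YFP with later-acting LysM-Cre. Z/EG can stay methylated and unrecombined in Cre-exposed cells, so even an unrecombined allele on PCR does not prove Cre was absent. These effects aren't established for CAG-CAT-EGFP or olfactory tissue. For late or inducible drivers, also validate recombination at that stage and keep a ROSA26-targeted comparison.

CAG-CAT-EGFP alone is enough to show labelling in some horizontal basal, sustentacular or Bowman's gland cells with P0-Cre, or in ensheathing cells with Wnt1-Cre. Keep one reporter if your conclusion rests on such positives, or if it is already shown to recombine efficiently when your Cre acts and to be detectable in your target cells at the age you score. Otherwise, add the second reporter before excluding a cell type from the lineage.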